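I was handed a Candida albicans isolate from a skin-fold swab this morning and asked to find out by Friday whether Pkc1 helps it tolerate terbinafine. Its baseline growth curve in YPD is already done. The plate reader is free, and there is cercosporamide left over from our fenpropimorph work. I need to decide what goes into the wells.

I'll use staurosporine. Cercosporamide is more selective, but it can miss the effect with terbinafine and reportedly even protects hypersensitive mutants. Suiting fenpropimorph doesn't clear it for another sterol inhibitor, because every pairing needs its own check. I'll find the highest staurosporine dose sparing about 90% of growth, then compare terbinafine gradients with and without it, each normalised to its terbinafine-free control. The evidence behind this choice is thin, so I'll watch for the inhibitor improving growth at inhibitory doses. Sensitisation would implicate Pkc1, pending genetics, since staurosporine hits many kinases.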